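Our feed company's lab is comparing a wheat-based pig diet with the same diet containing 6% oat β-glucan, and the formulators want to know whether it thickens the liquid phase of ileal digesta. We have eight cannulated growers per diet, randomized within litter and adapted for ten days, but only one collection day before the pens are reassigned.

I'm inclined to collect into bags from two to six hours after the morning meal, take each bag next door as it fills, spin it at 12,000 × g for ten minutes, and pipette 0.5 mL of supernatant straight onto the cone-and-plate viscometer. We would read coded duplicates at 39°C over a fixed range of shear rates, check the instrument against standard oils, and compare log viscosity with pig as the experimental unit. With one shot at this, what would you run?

Spinning digesta and reading the supernatant is most familiar from broilers on viscous cereals, and it works provided the thickening polymer stays dissolved and survives until the reading. Both should hold for your pigs. Dissolved β-glucan will not appreciably pellet in ten minutes at 12,000 × g, and ileal digesta is normally wet enough to yield ample liquid. You will discard particles and any glucan trapped in them, which would matter for whole-digesta flow, but your formulators asked about the liquid phase.

Pigs do have considerable microbial activity ahead of the terminal ileum, so the glucan may arrive partly degraded and thicken it less than 6% would suggest. That would be a true result at this site. Continued breakdown after collection would be an artefact, but carrying each bag next door and reading it immediately leaves little time for it. Heating to stop the enzymes could extract more polymer from the solids, and freezing could alter its solubility, so neither is likely to improve on fresh material.

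Shear thinning could distort a comparison made at different speeds, but your fixed range handles that. Viscosity will also vary as the meal passes, and the same four-hour window samples both diets fairly. A single day adds some noise, so a subtle effect could escape eight pigs per diet, although I would expect substantial thickening to show.

I would run it as you have described. Average duplicates and bags to one log viscosity per pig at each shear rate, compare diets with litter as the block, and give the formulators the viscosity ratio and its confidence interval for two to six hours after feeding.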